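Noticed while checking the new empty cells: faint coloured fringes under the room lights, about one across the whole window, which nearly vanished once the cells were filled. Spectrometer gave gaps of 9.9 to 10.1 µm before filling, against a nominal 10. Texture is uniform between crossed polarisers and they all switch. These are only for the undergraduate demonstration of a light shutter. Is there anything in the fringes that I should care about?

No, the fringes are normal and your cells are fine for the demonstration. They come from interference between reflections at the two inner surfaces, the same effect your spectrometer used to measure the gap.

- Each fringe represents a gap change of half a wavelength, about 0.27 µm in air. One across the window means the gap is even to roughly 3%, consistent with your readings of 9.9 to 10.1 µm.
- They faded on filling because the liquid crystal's refractive index is much closer to that of the glass than air's is, which weakens the reflections.
- You can see them at such a large gap because room lighting, particularly fluorescent lighting, often has narrow spectral peaks.

Uniform texture and reliable switching are what matter for a shutter, and you have both. With future batches, only set aside cells showing many crowded fringes or a tight bullseye, which suggest a wedge or trapped dust.

If you have a spare empty cell, let the students press it gently and watch the fringes move.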